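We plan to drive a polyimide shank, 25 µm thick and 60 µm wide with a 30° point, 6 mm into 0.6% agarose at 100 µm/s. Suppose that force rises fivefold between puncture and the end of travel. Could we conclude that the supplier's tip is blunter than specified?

Best answer: You'd be inferring the state of one part from the load on the whole. A penetrating object meets resistance at its nose and along its flanks, and the flank area keeps growing as it goes in.

With 6 mm buried, rubbing might explain your entire rise, so you could end up returning good probes.

Bluntness is possible. Over 1.5 mm, blunt tips can form conical cracks and compress the gel, giving slopes tens of times those of sharp tips cutting straight. But results vary among labs, and sharp probes can also show a fivefold rise at your depth in agar.

Test both explanations in your gel. Film an insertion using DiI at 2 mg/mL in ethanol, allowing for a few seconds' staining lag, and keep recording force on the way out. A straight crack with substantial withdrawal force points to friction or adhesion. If you see branched cones, inspect the tip under a microscope before contacting the supplier.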